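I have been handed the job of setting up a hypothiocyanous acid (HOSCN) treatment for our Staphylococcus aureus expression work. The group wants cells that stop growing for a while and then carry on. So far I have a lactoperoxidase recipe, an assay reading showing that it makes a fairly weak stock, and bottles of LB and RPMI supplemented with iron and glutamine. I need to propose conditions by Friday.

With so little oxidant available, my biggest decision is the medium. My instinct says that rich broth will quench HOSCN, yet the sensitivity runs the other way. For strain COL, I can expect a pause of about an hour at 135 µM in LB and two hours at 250 µM. In supplemented RPMI, even 250 µM hardly affects growth, so I would probably need at least double the LB dose. I will begin in LB.

I need three independent cultures, each split at OD540 0.5. That density must stay fixed because cells detoxify HOSCN. After filtering and assaying a fresh stock, I will give 0, 95, 135, 175, or 250 µM in equal volumes and watch growth for four hours. My provisional choice is 175 µM with sampling at 30 minutes, provided that viable counts hold at pretreatment levels and *merA*, the HOSCN reductase gene, is induced.

I should not claim a mechanism, since none is established. Our strain may also differ from COL, so I will challenge an RPMI culture with the top dose from the same batch.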